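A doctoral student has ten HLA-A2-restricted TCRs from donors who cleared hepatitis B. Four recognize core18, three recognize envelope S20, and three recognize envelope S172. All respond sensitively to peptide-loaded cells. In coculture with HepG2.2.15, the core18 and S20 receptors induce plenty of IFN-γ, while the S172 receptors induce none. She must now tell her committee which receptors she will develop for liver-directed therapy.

**1. Ordinary practice would discard the S172 receptors, at the risk of losing useful ones. Why is that verdict unsafe?**

Nothing shows that her line displays enough S172. The S20 response validates only S20, although both come from envelope, and loaded peptide requires no processing. An S172 receptor can overlook HepG2.2.15 yet kill envelope-rich HepG2-SML or infected HLA-A2-expressing HepaRG. Limited antigen and modest avidity may explain this, with a possible contribution from cell background. Few receptors support this picture, so the cause is uncertain.

**2. What screen should she run?**

She should change both the amount of antigen and the host cell, ideally in her first experiment. Her panel should contain HeLa stably expressing HLA-A2 and transiently transfected with full-length, epitope-matched S, plus HepG2-SML, HepG2.2.15 and antigen-free controls for both backgrounds.

She should dilute TCR-positive effectors from 1:1 to 1:50 and read IFN-γ and viability, allowing 72 hours for hepatoma cells. Killing can occur with little cytokine.

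A failure counts only on a target that another S172 receptor recognizes specifically. If all fail everywhere, she should try higher expression and another background. Receptors that respond to antigen-free controls are discarded. To investigate the cause, she can vary S within one line, then compare one construct across backgrounds at similar antigen and HLA levels.

**3. How should she choose and confirm finalists?**

She should rank by function within each epitope, adding purified, transduced CD4 cells to reveal coreceptor independence. Multimer staining can mislead.

Finalists then face infected, differentiated HepaRG supplied with HLA-A2. She should withdraw hydrocortisone when adding T cells and stop at about two days, since these targets tolerate the change poorly. Readouts are IFN-γ, ALT, HBeAg and viral DNA, reported per well because T cells multiply. Even success here does not prove presentation in patients' hepatocytes.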